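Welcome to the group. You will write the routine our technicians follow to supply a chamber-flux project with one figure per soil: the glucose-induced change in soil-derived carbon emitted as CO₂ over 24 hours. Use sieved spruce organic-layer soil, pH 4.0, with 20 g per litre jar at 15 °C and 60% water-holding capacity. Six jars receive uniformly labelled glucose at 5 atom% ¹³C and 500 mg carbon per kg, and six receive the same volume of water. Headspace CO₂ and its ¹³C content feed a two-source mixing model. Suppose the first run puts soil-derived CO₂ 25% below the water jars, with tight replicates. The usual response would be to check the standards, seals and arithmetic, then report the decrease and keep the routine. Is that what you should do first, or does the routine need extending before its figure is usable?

A decrease can feel suspicious because we often expect glucose to stimulate decomposition, and tight replicates would not protect us from a shared bias. So let us ask what could make soil-derived CO₂ look 25% lower when it is not.

Could the glucose jars run short of oxygen? We add 10 mg of carbon to 20 g of soil, or about 0.83 mmol. Oxidising all of it would take about 0.83 mmol of oxygen, against roughly 8 to 9 mmol in a litre jar. At 15 °C and 60% water-holding capacity, a day of background respiration should leave plenty. Could CO₂ be hiding in solution or coming from minerals? At pH 4.0, bicarbonate storage is negligible and carbonates are not a credible source. The small amount of dissolved CO₂ has essentially the same isotopic composition as the headspace, and both treatments receive the same water.

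What about the mixing model? Glucose at 5 atom% is far from soil carbon at about 1.1 atom%, so natural isotopic variation has little leverage, and uniform labelling means it does not matter which glucose carbons are respired first. A wrong value for the label or a calibration error could matter, especially if glucose supplies most of the CO₂. But checking standards and arithmetic is exactly how we catch those.

Now suppose the microbes simply burn glucose in place of their own unlabelled reserves, without decomposing less soil organic matter. We would need more measurements to separate those mechanisms. Yet either one reduces the soil-derived carbon emitted, which is what the project asked us to measure. Likewise, the effect could reverse after several days, but our figure is defined over 24 hours. Biomass measurements or a longer incubation would answer different questions, and a short-term decrease is entirely plausible when microbes are handed an easy substrate.

We can therefore be confident in the usual response. We check the standards, seals and arithmetic and, if they pass, report a 25% decrease in soil-derived CO₂ over 24 hours under these conditions, with its uncertainty. The routine stays as it is.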